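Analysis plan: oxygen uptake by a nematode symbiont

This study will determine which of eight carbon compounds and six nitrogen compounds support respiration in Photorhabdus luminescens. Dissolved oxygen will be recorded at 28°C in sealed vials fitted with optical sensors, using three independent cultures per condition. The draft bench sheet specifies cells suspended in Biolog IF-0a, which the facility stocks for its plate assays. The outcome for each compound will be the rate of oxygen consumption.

The suspension fluid will be changed before data collection. IF-0a has been reported to impair both respiration and growth in this genus, so usable compounds could appear inactive on an oxygen sensor too. Subtracting a blank cannot restore suppressed activity.

Cells will instead be suspended in ammonium-free M9 at pH 6.8, comprising 22 mM monopotassium phosphate, 12.5 mM disodium phosphate, 8.5 mM sodium chloride, 2 mM magnesium sulfate and 0.1 mM calcium chloride. Carbon vials will receive 0.05% w/v Casamino Acids, as the strains characterized were unable to use inorganic nitrogen. Nitrogen vials will receive 20 mM D-mannose without Casamino Acids, and glutamine will serve as their positive control.

The inhibition rests on one laboratory's work, and its magnitude is unknown. A pilot will therefore compare the fluids at equal cell density with both supplements present. Slower uptake in IF-0a will implicate that fluid.

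Rates will be calculated from the linear decline in oxygen. A compound will count as positive only if it consistently exceeds matched vials lacking that compound. Growth will not be inferred.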